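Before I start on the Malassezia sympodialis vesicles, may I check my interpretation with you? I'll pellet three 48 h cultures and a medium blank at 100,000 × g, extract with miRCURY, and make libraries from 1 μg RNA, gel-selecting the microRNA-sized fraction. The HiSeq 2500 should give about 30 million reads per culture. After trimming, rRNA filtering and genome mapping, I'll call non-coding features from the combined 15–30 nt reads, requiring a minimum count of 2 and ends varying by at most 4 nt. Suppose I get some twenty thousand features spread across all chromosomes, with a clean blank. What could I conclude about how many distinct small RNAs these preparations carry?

The number of features is informative only if it exceeds what the calling rule would produce without any discrete small RNAs. The M. sympodialis genome is roughly 8 Mb, giving about 16 million possible start positions across both strands, and the pooled libraries contain about 90 million reads before filtering.

Suppose, as a rough illustration, that just 1% of those reads are randomly scattered fragments. That is about 0.06 reads per position, which yields around 25,000 positions with at least two identical starts. Requiring similar opposite ends reduces that number, but gel selection already restricts length, and allowing 4 nt of variation increases the opportunities for a match. Chance alone can therefore generate features on the scale proposed. Uneven transcription and ligation bias concentrate reads further, PCR can turn one molecule into two counts, and the shortest reads can map ambiguously.

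Degradation is a related concern. Fragments of longer yeast RNAs, whether inside vesicles or co-pelleted, would supply exactly this background, and the gel would make them look microRNA-sized. A clean blank argues against medium and reagent contamination, but it lacks the yeast RNA needed to reveal this problem. Distribution across all chromosomes is also expected from random fragments.

The result would show that the preparations contain short RNA mapping to the yeast genome, but it would not establish twenty thousand distinct small RNA species, even as a lower bound. The reproducible set is likely to be much smaller. To estimate it, add unique molecular identifiers, call features separately in each culture, and require the same sharply defined ends in all three, with counts well above the local background. Running the same caller on reads repositioned randomly within their source transcripts would estimate the false discovery rate and set the threshold. Only the surviving features should be reported as candidate small RNAs.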